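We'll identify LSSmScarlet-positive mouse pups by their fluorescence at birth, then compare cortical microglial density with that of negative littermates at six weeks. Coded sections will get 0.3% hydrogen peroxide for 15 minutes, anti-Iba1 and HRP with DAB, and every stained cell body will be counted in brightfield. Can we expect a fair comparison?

Observer bias is the obvious concern, and coding the sections handles it.

You are also putting a reporter through chemistry meant for another marker, which misleads whenever the answer relies on a signal that the chemistry removes. Even this weak peroxide block can completely quench LSSmScarlet, so counting red cells afterwards would be unsound.

Your sections may well lose their fluorescence, but it will have done its job six weeks earlier. Group membership is recorded at birth, and density comes from brown Iba1 staining, so quenching can change neither. Yes, expect a fair comparison. Keep the block, stain both groups together, and count as you propose.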